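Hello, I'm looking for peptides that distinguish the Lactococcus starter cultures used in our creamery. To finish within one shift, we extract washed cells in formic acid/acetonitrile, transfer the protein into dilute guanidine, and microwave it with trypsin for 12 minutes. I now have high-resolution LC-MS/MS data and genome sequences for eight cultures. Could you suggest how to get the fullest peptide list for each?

Raise the missed-cleavage allowance to five before you compare any cultures. Twelve hot minutes may leave most peptides with several intact trypsin sites. Under the usual allowance of two, many good spectra will have no correct candidate, and nothing in the peptide table will show what was omitted.

Next, make room for those longer sequences. Calculate neutral mass as charge × (m/z − 1.0073) for everything selected for fragmentation, including unmatched ions. Plot the values, permit masses up to roughly 6,000 Da, and extend the length and charge settings accordingly.

Then take two typical files and compare allowances of two, three, four and five at 1% false discovery rate, with everything else unchanged. Try six or more if the curve keeps rising. Use the smallest allowance near its plateau for all eight cultures.

Your lists may more than double, but that expectation comes from limited experience with Gram-negative bacteria, so rely on your own curve for Lactococcus. Before accepting a long peptide as a marker, check its score against decoys and inspect its isotope envelope, since large ions are more easily assigned the wrong charge.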